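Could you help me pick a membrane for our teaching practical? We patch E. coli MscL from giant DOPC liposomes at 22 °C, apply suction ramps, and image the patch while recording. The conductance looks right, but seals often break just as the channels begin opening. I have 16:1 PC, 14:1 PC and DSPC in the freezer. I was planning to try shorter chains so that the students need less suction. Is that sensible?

Yes, go with shorter chains. MscL flattens as it opens, so a thinner bilayer reduces the tension it needs.

Chain length becomes an unreliable guide when the channel sits in a nanodisc. There, DSPC assembled well below its melting point can promote expansion, possibly because too few lipids must fill a fixed protein belt. Your patches come from giant liposomes. They have no belt, and your pipette supplies the tension. DSPC would just give you a stiff gel at 22 °C.

1. Start with 16:1 PC, which is fluid at room temperature, and keep your protein-to-lipid ratio unchanged.
2. Record from it and from DOPC using similar pipettes and identical ramps.
3. Convert pressure to tension with T = ΔP × r/2, where r is the patch's radius of curvature, since suction alone depends on geometry.
4. Plot open probability against tension, and compare midpoints if the patches survive to saturation.
5. Move to 14:1 PC if the threshold remains too high.

Thin membranes can also rupture sooner, so give the class whichever leaves the widest margin between opening and breakage.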